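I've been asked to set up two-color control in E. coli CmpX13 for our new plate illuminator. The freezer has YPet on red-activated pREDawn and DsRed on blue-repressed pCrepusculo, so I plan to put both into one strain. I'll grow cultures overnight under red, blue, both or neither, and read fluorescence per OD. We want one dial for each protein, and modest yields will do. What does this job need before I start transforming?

First, I should move YPet to inverter-free pREDusk. Alongside pREDawn, pCrepusculo's DsRed per OD is lower without red light than with it, despite having no designed link, so my red dial would move both proteins. The cause might be pREDawn's cI repressor or the load of its strong output, but the swap applies either way. Red will now turn YPet off, and maximal output will be roughly sevenfold lower, which we can afford. I'll build the pREDusk pair, keep blue moderate, and read both reporters across a grid of red and blue intensities.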